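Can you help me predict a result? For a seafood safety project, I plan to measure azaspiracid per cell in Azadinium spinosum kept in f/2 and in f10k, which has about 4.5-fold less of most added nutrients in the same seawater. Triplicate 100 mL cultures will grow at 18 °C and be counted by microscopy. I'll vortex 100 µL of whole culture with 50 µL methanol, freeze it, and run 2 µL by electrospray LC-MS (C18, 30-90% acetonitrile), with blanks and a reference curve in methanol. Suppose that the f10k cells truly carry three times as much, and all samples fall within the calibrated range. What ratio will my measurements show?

The thing to weigh is whether the two media affect electrospray response differently, since you are injecting whole culture against standards in methanol. To distort the ratio, something would have to differ between the media and also elute with azaspiracid in sufficient quantity to change its ionisation.

That is unlikely here. The dominant matrix is sea salt, roughly 35 g/L, and it is the same in both. The added nutrients total only about 0.1 g/L even in f/2. Salts and most of those nutrients pass through a C18 column near the solvent front, well before the lipophilic azaspiracids, and you inject only about 1.3 µL of culture. Any remaining seawater effect could shift both absolute values relative to the methanol curve, but would largely cancel in their ratio. The methanol addition and freezing are also identical, and dividing by cell counts accounts for different culture densities.

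You should measure about three times as much azaspiracid per cell in f10k as in f/2, with ordinary scatter from counting and replicate cultures.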